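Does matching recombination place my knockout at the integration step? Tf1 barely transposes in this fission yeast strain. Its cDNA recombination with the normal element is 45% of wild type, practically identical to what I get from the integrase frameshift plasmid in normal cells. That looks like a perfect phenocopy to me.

No, that match suggests your knockout is about a third short. Integrase helps cDNA recombine even without catalysis. The frameshift loses that help, but a host blocked only at integration would keep it.

Run several active-site mutants alongside, after verifying that they make normal amounts of integrase and cannot integrate. Divide your knockout's recombination by their mean, which for Tf1 should be around two-thirds of wild type. With 0.45/0.67, you have only about two-thirds of the expected signal. Integration could also be impaired, but you cannot call the defect integration-specific.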